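When does seeing something again make it more certain?

An eye scanner can show a dark gap in sound tissue, because collagen shifts light into a polarization that the instrument misses. Averaging frames or changing the viewing plane preserves the gap, since the blind spot is always there.

In flies, a control sequence used to restore a gene's activity can itself upset behaviour, by an unknown mechanism, so the rescue seems to fail. Rebuilt constructs containing that sequence fail too. Repetition cannot expose a fault that every repeat includes.

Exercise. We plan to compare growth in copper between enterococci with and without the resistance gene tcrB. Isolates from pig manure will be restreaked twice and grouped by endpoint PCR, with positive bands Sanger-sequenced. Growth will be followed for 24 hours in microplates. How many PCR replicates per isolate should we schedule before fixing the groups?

Solution. No number is sufficient. Amplification, like the scanner's detector or the fly sequence, underlies every check. Trace template from manure could place noncarriers in the carrier group and shrink the apparent benefit of the gene.

A consistent, sequenced band is insufficient evidence of carriage. In staphylococci, template a thousandfold or more below carrier levels can survive five colony passages, and we should suspect the same in enterococci. Schedule replicate qPCR for tcrB and a single-copy chromosomal gene, with quantified standards, before the growth assays. Assign isolates with about one or more copies per genome to the carrier group, report those near 0.001 or lower as traces, and retest several colonies from anything between.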